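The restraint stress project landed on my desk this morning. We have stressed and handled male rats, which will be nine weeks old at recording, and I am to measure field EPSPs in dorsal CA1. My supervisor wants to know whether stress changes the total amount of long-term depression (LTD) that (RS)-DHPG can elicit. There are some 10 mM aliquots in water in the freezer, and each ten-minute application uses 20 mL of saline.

Those aliquots suit the usual 100 µM, but that would get me only about halfway to the ceiling, since the dorsal EC50 is approximately 120 µM. I could mistake altered sensitivity for altered capacity. I need 1 mM, plus 3 mM to show that LTD has levelled off.

At 1 mM, the aliquots would dilute my saline by 10%. I'll weigh 3.7 mg straight into each 20 mL instead, or 11 mg for 3 mM, and check the pH. Other slices, matched for position and cut, will get vehicle, 10, 30, 100 or 300 µM.

I'll score LTD as the percentage reduction in the EPSP-slope-versus-fibre-volley gradient after 40 minutes of washout. Fitting LTD = maximum × C^h / (EC50^h + C^h), with concentration C and free h, lets me run separate extra sum-of-squares F tests on maximum and EC50.

The data behind this range are sparse, so I won't claim a ceiling without a flat, well-constrained top. To check for nonspecific depression, I'll watch the volleys and confirm that mGlu1 and mGlu5 antagonists together block it.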